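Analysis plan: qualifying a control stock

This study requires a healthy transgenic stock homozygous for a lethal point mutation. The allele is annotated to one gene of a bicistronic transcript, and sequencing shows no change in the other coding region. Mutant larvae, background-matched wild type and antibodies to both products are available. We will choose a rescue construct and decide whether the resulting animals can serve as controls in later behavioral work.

The candidate control will carry both intact coding sequences in their natural arrangement, under a promoter already shown to rescue. An unchanged partner sequence does not guarantee normal expression, because a mutation may alter the stability or translation of the whole message. Restoring only the annotated gene could therefore yield living but deficient controls.

The primary measurement will be partner protein abundance. We will blot independent samples of wild type, unrescued mutants, single-gene rescues and two-gene rescues, all collected at the same stage before mutants die. For each sample we will calculate:

Relative abundance = (partner signal / loading signal) / (mean of that ratio in wild type).

A deficit that persists with one gene and disappears with both will indicate that the allele affects both products. The precedent is a single allele, so we will not presume this outcome.

Acceptance will require restored protein, along with morphology and assay performance comparable to wild type. All emerging adults will be scored before exclusions. Single-gene rescue will qualify only if the partner is demonstrably unaffected.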